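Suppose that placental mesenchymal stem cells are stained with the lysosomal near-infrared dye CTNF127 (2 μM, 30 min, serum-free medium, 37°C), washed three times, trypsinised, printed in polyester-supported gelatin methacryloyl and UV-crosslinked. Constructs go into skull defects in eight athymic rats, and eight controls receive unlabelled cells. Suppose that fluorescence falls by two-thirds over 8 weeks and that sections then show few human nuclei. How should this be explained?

It helps to follow what these cells go through. Half an hour without serum, washing and trypsinisation are mild stresses for them. Printing and crosslinking add shear and radicals, and then they enter a gel with no blood supply, in a fresh wound. Oxygen and glucose are scarce for days to weeks while vessels grow in. Athymic rats lack most T cells but retain natural killer cells, macrophages and complement, so human cells remain vulnerable. Substantial loss over eight weeks would be unsurprising.

One alternative is that the cells stayed and merely lost their dye through export or degradation. That probably contributes to the fading, but to be the main explanation it would have to leave plenty of unlabelled human cells in the sections. Human nuclear staining is independent of the dye, and you find few. Provided the stain works on human control tissue processed the same way, including any decalcification, that alternative does not hold up.

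You might also wonder whether the label harmed the cells, perhaps by sensitising their lysosomes during UV exposure. A brief 2 μM loading followed by three washes makes this a less likely main cause than the implant environment. Your unlabelled constructs provide the comparison, since it would require them to retain many more human nuclei.

The best explanation is that most donor cells really were lost from the implants, chiefly through death and clearance, with perhaps some migration away. Fluorescence and histology agree on that. I would not translate the remaining third of the signal into one-third survival, because dye can linger in debris and host macrophages and can also leave living cells. Use the human nuclear counts, ideally against freshly printed constructs, to size the loss. These observations do not separate printing injury from ischaemia or innate immune clearance.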